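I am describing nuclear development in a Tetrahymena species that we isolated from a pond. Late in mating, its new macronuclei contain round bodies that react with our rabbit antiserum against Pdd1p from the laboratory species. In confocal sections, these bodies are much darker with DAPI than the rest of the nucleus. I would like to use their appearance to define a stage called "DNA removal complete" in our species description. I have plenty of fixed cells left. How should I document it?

Hold off on that stage name. In laboratory Tetrahymena, Pdd1p bodies are also dark with DAPI, but an anti-DNA antibody lights them up and germline-limited DNA collects there. They probably concentrate DNA. Your isolate may behave likewise, although the evidence is qualitative and you need to test it directly.

1. Stain with a mouse antibody that binds double-stranded DNA of any sequence, alongside your antiserum and DAPI. A second dye would not settle the matter, because the unexplained bias might affect it too.
2. Adjust permeabilization and antibody dilution until contrast is steady. Verify that staining is lost after DNase, retained after RNase, and absent without the DNA antibody.
3. Trace bodies in the Pdd1p channel. Subtract background, then divide body intensity by nucleoplasm intensity for each DNA label in the same regions.
4. If you know an eliminated repeat in this isolate, locate it by fluorescence in situ hybridization, followed by Pdd1p staining.

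An antibody ratio above 1 with a DAPI ratio below 1 would argue against completed removal. Hybridization cannot tell you whether excision has occurred, so name the stage for the bodies' appearance.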